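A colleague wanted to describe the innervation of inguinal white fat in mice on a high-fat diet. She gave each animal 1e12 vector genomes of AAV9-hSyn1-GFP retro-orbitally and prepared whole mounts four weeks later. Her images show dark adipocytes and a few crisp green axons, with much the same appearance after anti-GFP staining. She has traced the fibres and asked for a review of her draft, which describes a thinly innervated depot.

Accepting these tracings would turn a possible labelling failure into a claim about anatomy. Delivered this way, hSyn1 can leave both tyrosine hydroxylase (TH) and CGRP axons unlabelled, despite synapsin being present in most of the depot's nerves. Anti-GFP does not rescue such fibres, so the unchanged picture offers no reassurance.

She should first stain spare tissue for TH and CGRP. This matters because hSyn1 has performed differently in different hands, and the supporting evidence is limited. Plentiful stained axons without GFP would show that her vector missed them.

In that case, she should repeat the experiment with AAV9-EF1α-GFP at the same dose and interval, adding saline controls for autofluorescence. EF1α covers both classes and lights up fewer non-neuronal cells than CAG. She can tolerate the remaining background by tracing counterstained segments that lie clear of fluorescent cells. Before comparing animals, she should establish how much of each class is GFP-positive in bundles, perivascular regions and parenchyma. Good coverage should decide the vector, with a clean background coming second.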